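Fluorescent actin reporters are supposed to show how a cell crawls without affecting its progress. In fly pupae, however, Utrophin-GFP slows migrating fat cells, probably by stabilising the filaments it binds. The way to find out is to track nuclei with and without the reporter. Whenever a label grips a moving part, its influence has to be measured by some route that does not need it.

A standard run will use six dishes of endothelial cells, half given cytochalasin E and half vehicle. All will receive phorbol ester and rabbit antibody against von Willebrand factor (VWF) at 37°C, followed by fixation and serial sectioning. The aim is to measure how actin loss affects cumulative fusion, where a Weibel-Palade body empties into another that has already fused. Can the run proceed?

The antibody grips departing VWF much as the reporter grips actin, and no dish escapes it. As written, the run will attribute to actin loss an increase that depends on the label. The fly check also needs extending, because this antibody adds little in vehicle cells and must be tested under the drug as well.

Cytochalasin on its own keeps fused granules open for minutes, with no rise above the normal one cumulative event in ten. Combined with antibody it gives about one in two, probably because clathrin-mediated retrieval stalls on granules that cannot empty. Revise the run as follows.

1. Prepare vehicle, drug, vehicle with antibody, and drug with antibody, and stimulate all four.
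2. Fix without permeabilising, then detect external VWF with antibody and 10 nm gold.
3. Count the fraction of fused granules clearly contacting another.
4. Report the first two groups' difference as the effect of actin loss.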